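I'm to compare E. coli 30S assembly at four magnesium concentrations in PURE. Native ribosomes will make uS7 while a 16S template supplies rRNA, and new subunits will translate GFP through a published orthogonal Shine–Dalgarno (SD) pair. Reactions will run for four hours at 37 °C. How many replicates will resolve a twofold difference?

Before counting wells, I notice that two producers share one readout, separated only by a selectivity measured elsewhere. When the unwanted producer is the stronger, even a small lapse can rival the wanted signal, and replication won't average it away.

My native subunits will be more active than those built from unmodified parts. If they read the reporter, a twofold difference could shrink, or I could mistake the magnesium optimum for native translation for that of assembly.

So a pilot comes first. Labs disagree about orthogonal SD leak, finding anything from none to about 10% of normal expression. I'll give native ribosomes the orthogonal and normal reporters separately in our PURE, with no 16S template, and divide the first output by the second.

If it leaks, I can complement both the standard strong SD on the reporter and the anti-SD on the 16S, preserving the spacing to the start codon. That can bring leak down to background, about 2%, though I'd have to remeasure it. The new subunits would read other messages too, which is acceptable because I only need native ribosomes to ignore GFP. I'll calculate replicates from the signal and scatter of the pair that passes.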